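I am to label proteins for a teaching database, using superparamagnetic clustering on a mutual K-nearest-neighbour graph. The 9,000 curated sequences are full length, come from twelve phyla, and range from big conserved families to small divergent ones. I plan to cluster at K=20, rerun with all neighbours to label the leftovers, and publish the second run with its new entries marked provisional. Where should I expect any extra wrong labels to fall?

Fragments making spurious matches would be the usual worry, but these sequences are all complete.

What bothers me more is that I am loosening a rule for everyone in order to admit a few. Items that were already well placed get new connections too, and their groups can deteriorate, probably because the extra links blur the borders between them.

Here the big conserved families will gain edges along with the stragglers. I should expect more errors overall, and my provisional marks could steer students away from decent labels while leaving the spoiled ones looking trustworthy.

So most of the added errors may fall among previously clustered proteins, with the newcomers mostly right. The evidence for that split is thin, and I'll score shared, gained and lost sequences separately to see mine. For the database, I'll start at K=2 and freeze the leaf clusters, those that melt without splitting into subclusters of three or more. I'll replace each with its most central member, cluster these with the unassigned sequences at K=6, and repeat at 20, 64 and all neighbours, always keeping each protein's earliest assignment.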